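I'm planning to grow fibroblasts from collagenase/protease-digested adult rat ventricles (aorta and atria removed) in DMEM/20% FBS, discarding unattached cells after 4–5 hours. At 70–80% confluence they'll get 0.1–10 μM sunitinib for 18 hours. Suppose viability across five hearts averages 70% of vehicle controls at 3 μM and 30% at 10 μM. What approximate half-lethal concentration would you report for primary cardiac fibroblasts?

Your two values bracket 50%, so we can interpolate. Half viability lies midway between 70% and 30%, and on a log dose scale the midpoint is the geometric mean of 3 and 10 μM, which is √30, or about 5.5 μM.

Would that number really belong to fibroblasts? A ventricular digest also contains myocytes, endothelial cells and smooth muscle cells. But adult myocytes attach poorly to ordinary culture plastic and leave with the wash, and fibroblasts generally outgrow the rest in DMEM with serum. Even if a tenth of the cells were something else, they would shift viability by only a few percentage points, and the curve would still cross 50% between those doses.

For the final figure, fit the full dose range for each heart and average the five log values, which also gives you a confidence interval. State the serum content alongside the exposure time. On these numbers, I'd report a half-lethal concentration of roughly 5.5 μM at 18 hours for primary adult rat cardiac fibroblasts.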